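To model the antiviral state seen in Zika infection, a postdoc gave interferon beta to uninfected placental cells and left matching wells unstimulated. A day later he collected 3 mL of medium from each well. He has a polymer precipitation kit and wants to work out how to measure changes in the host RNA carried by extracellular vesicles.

The standard route is to precipitate and sequence, and its weakness is that polymer brings down virions too. Whether that matters follows from the sources of the RNA:

Pellet RNA = vesicle RNA + other extracellular host RNA + virion RNA.

In a flavivirus infection, the last term appears only in infected wells, where it consumes reads and may include host sequences. One then warms the medium to 56°C with RNase A present, because virions break open more readily than vesicles.

Here the stimulus is a cytokine, and no well contains Zika virus. The last term is zero in both groups. Subtracting control from stimulated therefore leaves a difference in host material alone, and heating would only add a chance of losing cargo.

He should proceed normally by spinning out cells and debris, precipitating as the kit directs, draining the pellets and extracting their RNA. He should prepare all libraries together and compare normalised counts across replicate wells. Since the middle term remains, the results describe a vesicle-enriched fraction.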